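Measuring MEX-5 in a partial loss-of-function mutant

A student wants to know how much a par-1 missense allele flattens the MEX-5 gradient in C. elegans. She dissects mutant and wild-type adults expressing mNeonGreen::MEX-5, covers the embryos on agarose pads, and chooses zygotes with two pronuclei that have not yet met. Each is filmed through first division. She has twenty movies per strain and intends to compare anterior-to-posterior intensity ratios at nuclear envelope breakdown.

Two separate pronuclei are visible before migration starts, so her criterion admits embryos that were still establishing polarity when the coverslip compressed them. Wild type generally tolerates this, but weakly polarizing mutants can respond variably. Identical mounting therefore does not cancel the effect.

She should let polarization happen in the uterus. With the microscope and a 2% agarose pad ready, she dissects in M9, mounts immediately and stages in transmitted light before viewing fluorescence. In both strains, she keeps only zygotes that were at maternal pronuclear migration or later at coverslip contact, and not past envelope breakdown. Younger or doubtful embryos are rejected, never left to mature. Existing movies qualify only if their stage at mounting is known.

At breakdown, she images the midplane and calculates (A − B)/(P − B), where A and P are mean intensities in fixed anterior and posterior windows and B is background from untagged embryos.

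This precaution rests on experience with one par-1 allele. To test hers, she can compare the mean and spread of early-mounted and late-mounted embryos, all measured at breakdown.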